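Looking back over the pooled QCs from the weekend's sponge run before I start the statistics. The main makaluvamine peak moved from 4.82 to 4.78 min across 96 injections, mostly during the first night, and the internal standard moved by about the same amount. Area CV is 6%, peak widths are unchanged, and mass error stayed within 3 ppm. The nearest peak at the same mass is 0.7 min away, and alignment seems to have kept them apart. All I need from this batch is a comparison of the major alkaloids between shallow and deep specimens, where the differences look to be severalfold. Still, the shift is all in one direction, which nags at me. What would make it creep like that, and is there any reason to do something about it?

There is no reason to do anything about it, and you can start the statistics. A shift of 0.04 min is 2.4 seconds, or less than 1%, which is good stability over 96 injections. The nearest peak at the same mass is about seventeen times that distance away, and a 6% CV is tiny beside severalfold differences.

Drift usually runs in one direction because its causes are gradual. Since most happened early, my best bet is the column settling as sponge matrix coated its active sites, slightly reducing retention. An overnight temperature change or a small change in the mobile phase as it stood could do the same. The internal standard moving in step fits any of these, and unchanged peak widths argue against column damage.

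Keep the alignment as it is and report the retention range, CV and mass error in your methods. Next time, five to ten pooled QC injections before the first sample may absorb some of the settling.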